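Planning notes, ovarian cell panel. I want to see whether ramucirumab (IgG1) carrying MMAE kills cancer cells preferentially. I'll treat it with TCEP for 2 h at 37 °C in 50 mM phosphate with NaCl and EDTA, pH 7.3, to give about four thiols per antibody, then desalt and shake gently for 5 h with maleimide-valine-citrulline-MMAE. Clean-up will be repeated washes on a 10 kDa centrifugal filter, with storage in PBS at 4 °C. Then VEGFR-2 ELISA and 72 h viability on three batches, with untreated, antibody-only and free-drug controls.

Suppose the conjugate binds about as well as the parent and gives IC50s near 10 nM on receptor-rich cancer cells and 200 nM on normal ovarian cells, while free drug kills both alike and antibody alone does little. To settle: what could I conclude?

My conjugate differs from its parent in having lost some disulfides, so could I be testing fragments? Four thiols means about two of the four interchain bonds are opened. IgG1 chains also hold together through strong noncovalent contacts in the Fab and CH3 regions, which persist in PBS and medium. I would see separate chains on a denaturing gel, but substantial dissociation in these assays is unlikely, and the retained binding fits that.

The conjugate could also carry residual linker-drug that the antibody control lacks. At about 1.3 kDa, most should leave during repeated washes. Any released MMAE would hit both lines alike, compressing the difference, so it could not create a twentyfold gap.

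Then I ask what differs between the cells besides VEGFR-2. Slower division could protect normal cells from a tubulin poison, but equal killing by free drug largely removes that explanation. Free MMAE bypasses endocytosis and linker cleavage, however, so differences in those steps don't cancel. They would need to approach twentyfold to explain everything. They may contribute, but a 10 nM IC50 on receptor-rich cells is more readily explained by receptor uptake than by pinocytosis.

I could therefore conclude that the conjugate retains binding and kills these cancer cells about twentyfold more potently than these normal cells in vitro, through its MMAE payload. VEGFR-2 delivery is the likeliest mechanism, which competition with excess ramucirumab or a matched nonbinding conjugate would test directly. That ratio would not establish a therapeutic window in vivo, where endothelium also expresses VEGFR-2.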